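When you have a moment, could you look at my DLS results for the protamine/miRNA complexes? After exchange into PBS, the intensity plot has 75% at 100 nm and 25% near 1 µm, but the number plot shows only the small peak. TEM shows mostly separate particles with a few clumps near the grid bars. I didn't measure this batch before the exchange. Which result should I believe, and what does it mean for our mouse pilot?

Believe all three, because they agree: most particles are about 100 nm, with a small population of aggregates. Large particles scatter far more light, so they stand out by intensity and vanish by number. That 25% is not a mass fraction, but the number plot can't clear the batch either. TEM clumps can come from drying, though they fit the DLS here. I'd hold off on intravenous dosing, since aggregates can lodge in the lungs and distort biodistribution.

PBS is the likeliest cause, because salt screens the charge that keeps protamine complexes apart and phosphate can bridge them. Next come the exchange itself, whether by spin concentrator or desalting column, and aggregates present from assembly. Dust is worth excluding with a buffer blank and three repeat reads.

To separate these, size a fresh batch straight after assembly, then split it. Dilute one part into PBS, exchange one into PBS, and exchange one into 10 mM HEPES with 5% glucose, pH 7.4. Read them at matched concentrations immediately and after one and two hours. If both PBS samples grow, use HEPES/glucose for the pilot. If only the exchanged samples grow, assemble directly in the injection vehicle. If the peak is there from the start, mix faster at lower concentration and adjust the protamine ratio away from charge neutrality, aiming for roughly +20 mV.

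To try rescuing this batch, pass an aliquot through a sterile 0.22 µm PVDF filter, which should hold back the clumps and pass most 100 nm particles. Protamine complexes may stick or clump again, so repeat DLS, compare RNA before and after by RiboGreen with heparin release, and check on a gel that it stays bound. If the peak stays away for your dosing window, filter the rest and dose on the filtrate's measured RNA. If the filter takes too much, spin at 2,000 g for five minutes instead. The supernatant is a reasonable fallback if it passes the same checks.

I'd start the pilot once the final formulation holds a single intensity peak near 100 nm, with PDI below about 0.25, at dosing concentration. Check it in serum too, against a serum blank, since rapid clumping there may call for PEG or a lipid coat.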